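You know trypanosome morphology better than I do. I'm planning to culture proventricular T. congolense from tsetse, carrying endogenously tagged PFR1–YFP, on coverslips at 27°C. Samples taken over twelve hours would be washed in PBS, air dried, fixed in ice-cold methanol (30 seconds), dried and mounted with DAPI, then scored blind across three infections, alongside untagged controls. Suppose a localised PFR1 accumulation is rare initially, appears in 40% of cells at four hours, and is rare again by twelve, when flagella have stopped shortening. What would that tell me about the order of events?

So the spot comes and goes within the period when the flagella are shortening. My first thought is whether drying and methanol could clump the protein, or whether the tag makes it aggregate. But every sample gets the same preparation and carries the same endogenous tag, and the spot is rare at both ends of the series. Neither readily explains a peak at four hours across three infections, and your untagged cells cover autofluorescence.

These are snapshots, so 40% is the fraction carrying it at that moment. More cells could pass through the stage if they are somewhat out of step. Plotting its presence against flagellar length and the kinetoplast and nucleus counts would place it more finely. It would fit a temporary depot of material from the dismantled paraflagellar rod, although timing alone doesn't establish its source or fate.

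The order I'd infer is that PFR1 accumulates transiently in the first few hours, during the phase of flagellar shortening, and has largely cleared by twelve hours, when shortening is complete.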